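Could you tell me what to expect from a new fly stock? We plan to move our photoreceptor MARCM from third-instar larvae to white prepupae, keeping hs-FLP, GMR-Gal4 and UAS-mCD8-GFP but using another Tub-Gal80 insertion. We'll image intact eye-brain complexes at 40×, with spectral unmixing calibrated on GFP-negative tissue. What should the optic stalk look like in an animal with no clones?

Most people would worry about autofluorescence, but your calibrated unmixing should deal with that. I would think harder about having a complete expression system in every cell, with only a repressor keeping it quiet. Repression is often incomplete, and a sensitive readout reveals what remains. Bacteria carrying a switched-off but hyperactive DNA-moving enzyme can die out over several passages, probably because a little is made anyway.

Your switch is Gal80, and your membrane marker makes axons conspicuous. Any neuron escaping repression could persuade you that you had a clone, or a faulty stock.

In third-instar larvae, one structure does escape, although nobody has established why. Bolwig's nerve, the larval optic nerve, is green despite Tub-Gal80. I would therefore expect one bundle through the stalk into the brain, though with your stage and insertion that is only a suspicion. Check unshocked prepupae of the full genotype, imaging the whole disc, stalk and lobe. Look for a bundle that crosses the disc without having cell bodies there. If you find it, keep those samples and leave the nerve out of every count.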